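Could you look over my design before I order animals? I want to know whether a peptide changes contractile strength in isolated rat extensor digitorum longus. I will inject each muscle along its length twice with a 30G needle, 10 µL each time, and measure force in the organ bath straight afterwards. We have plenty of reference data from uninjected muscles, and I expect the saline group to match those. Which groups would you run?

Expect your saline group to reach only about 0.7 of your reference maximal specific force. The punctures themselves cost far more than the needle's width suggests, while that much saline adds nothing detectable.

Pilot untreated, needle-only and saline groups with matched timing, keeping the passes identical wherever you insert a needle. Test at 100–200 Hz, since twitches can look normal. Needle-only versus untreated measures puncture damage, and saline versus needle-only measures the fluid's cost. Then judge the peptide against saline. The 0.7 rests on little evidence, so replace it with your pilot's ratio.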